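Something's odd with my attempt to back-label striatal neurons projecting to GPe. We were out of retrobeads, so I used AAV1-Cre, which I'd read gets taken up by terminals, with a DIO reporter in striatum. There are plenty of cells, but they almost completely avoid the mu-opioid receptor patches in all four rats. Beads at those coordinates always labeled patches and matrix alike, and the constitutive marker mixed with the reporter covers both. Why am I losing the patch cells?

You are probably labeling mostly cells that receive GPe input. AAV1-Cre does enter terminals, but it also crosses synapses anterogradely, and that route can dominate here despite the massive projection from striatum to GPe. GPe axons strongly favor the matrix, whereas cells projecting to GPe are about equally dense in both compartments, which fits your virus and bead patterns. Your constitutive marker argues against poor reporter coverage, and the beads show that patch axons reach the site.

The next possibility is that patch neurons take up or express AAV1-Cre poorly. Less likely, the beads labeled patch axons passing through GPe toward the nigra, which the virus entered less readily.

The balance of AAV1's two routes varies between labs and pathways, so check yours. Count cells in patches and adjacent matrix regions of equal area, within the reporter's spread, and calculate matrix/(matrix + patch) per rat. Beads should give about 0.5, while a value approaching 1 follows the GPe terminals and supports anterograde spread.

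Also stain your existing sections for PV, ChAT and nNOS or somatostatin. Striatal interneurons don't project to GPe, so an appreciable number of reporter-positive ones points to anterograde spread, provided Cre virus hasn't spilled into striatum and the reporter is silent without Cre. Check the needle track with a Cre stain. Finding only spiny neurons would make selective uptake more plausible, without proving it.

For the next rats, use CTB, Fluoro-Gold or fresh beads. If you need Cre, try AAVretro or CAV-2, but compare it against a conventional tracer first, since both have cell type biases. I wouldn't count these four as a retrograde map.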